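Why might two real partners refuse to bind?

Purified trimers of the synaptic scaffold gephyrin form no stable complex with a shortened form of their partner collybistin in plain buffer. Brain lipids restore assembly, probably by encouraging a contact between gephyrin molecules.

In yeast two-hybrid tests, which report binding through cell growth, cutting off a protein's membrane anchor can erase an interaction. The anchor region possibly provides contacts or aligns the partners. In both cases, something treated as dispensable matters.

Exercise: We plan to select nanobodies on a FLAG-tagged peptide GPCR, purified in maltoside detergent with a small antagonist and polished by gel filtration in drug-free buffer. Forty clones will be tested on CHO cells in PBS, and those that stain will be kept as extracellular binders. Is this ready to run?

Solution: No. The antagonist is being treated as dispensable, like the lipids and the anchor. If it helps to form the binding site, good extracellular clones will be discarded.

Such nanobodies can need a specific ligand to bind cells, even when selected on nominally empty receptor. Residual drug during selection is one unproven explanation. Test all forty with vehicle, the purification antagonist itself, an agonist and at least two structurally different antagonists. An analogue won't do, since one changed group can abolish binding. Start ligands at 10 µM and keep them saturating in every wash and during acquisition. Count fivefold over ligand-matched, receptor-negative cells in any condition as a hit.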